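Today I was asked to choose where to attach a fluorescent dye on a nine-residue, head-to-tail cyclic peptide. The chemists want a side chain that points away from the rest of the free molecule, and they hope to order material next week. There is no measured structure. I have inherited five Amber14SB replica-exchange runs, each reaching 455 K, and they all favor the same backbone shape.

A quick pick could put the dye on a residue that points outward only in a trapped conformation. My five runs share barriers to coupled ψ flips, so their agreement is weak reassurance. I will look for two-way flips and see whether a hotter ladder drains this shape at 300 K. I will also try simulated tempering and Amber96, changing one at a time. Then I will cluster equal samples from the different protocols, since false basins usually vary and the native one returns. I will choose the site from the largest pooled cluster, treating it as a prediction.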